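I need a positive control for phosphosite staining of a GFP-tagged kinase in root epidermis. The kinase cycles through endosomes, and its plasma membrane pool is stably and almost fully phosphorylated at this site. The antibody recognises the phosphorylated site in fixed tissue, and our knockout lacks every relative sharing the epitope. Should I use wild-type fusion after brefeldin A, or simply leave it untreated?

Signal from related kinases would be most people's worry, but your knockout provides the control for specificity, as it lacks them too.

A travelling protein does raise another question, which is whether the antibody's target lives where the tag is brightest. The two can part company when a modification is brief and tied to leaving. This is probably why some kinases show blank membranes until they are trapped internally, while a permanent aspartate mimic stains readily.

That requires the abundant pool to be largely unmodified. Yours is almost fully phosphorylated and stays so, which puts the epitope and GFP in the same place. Use untreated wild type as the positive, and process the knockout alongside it. Expect membrane staining that follows the tag, and repeat any run in which it is missing.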